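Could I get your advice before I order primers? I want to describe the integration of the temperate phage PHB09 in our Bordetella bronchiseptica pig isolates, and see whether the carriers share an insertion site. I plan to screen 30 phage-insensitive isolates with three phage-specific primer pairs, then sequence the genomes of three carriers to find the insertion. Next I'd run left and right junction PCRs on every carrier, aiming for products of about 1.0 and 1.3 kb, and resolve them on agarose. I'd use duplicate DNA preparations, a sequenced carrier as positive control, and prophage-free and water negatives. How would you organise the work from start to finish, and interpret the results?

Junction PCR sees only its target site, so extra prophage copies could escape detection. However, integrases usually strongly prefer one attachment site, and three genomes test this directly. A second site would qualify the result without undoing a shared insertion.

Handling matters mainly because Bordetella DNA is roughly 68% GC and can amplify poorly. DMSO or betaine helps but lowers primer melting temperatures, so annealing should be optimised on the sequenced carrier. Extraction also recovers free phage DNA, which could satisfy the screen but would not ordinarily yield both junctions.

The plan is sound. Colony-purify the isolates, prepare duplicate DNA and order only the screening primers initially. Sequence three carriers, preferably with long reads, checking all phage–host boundaries and any duplicated attachment core. Then design one host and one phage primer per junction, run both reactions with the planned controls on 1% agarose, and sequence representative products. The two host primers together provide an empty-site assay.

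Both expected bands establish integration at the shared site, the likeliest outcome, although single-copy status is supported only in sequenced isolates. One band suggests primer mismatch or rearrangement. Neither band, with an intact empty site, suggests another location or unintegrated phage and merits sequencing. Screen-negative isolates probably resist by another mechanism, such as receptor alteration.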